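When you test what releases a kinase from an immunoprecipitated substrate, release by ATP alone usually suggests that regulators are unnecessary or that an inhibitory partner washed away. With aPKCι–Par6α bound to Llgl2, the answer depends on whether you preload the complex with ADP.

Without preloading, ATP alone dissociates about 80% of the washed complex within 2.5 minutes at 16 °C. After preloading with ADP and Mg²⁺, ATP alone releases only a small fraction, as does the regulator pair of active Cdc42 and a Crumbs3 peptide. ATP and the pair together give full release in 15 minutes.

The likely reason is that the stalled complex holds ADP in cells and loses it during isolation, letting ATP bypass a slow ADP release step that the regulators accelerate. Alternatively, added ADP may simply inhibit the kinase while the regulators loosen the complex independently.

Either way, preload the beads with ADP and Mg²⁺, because this suppresses ATP-only release while allowing full release with regulators. Use 10 μM ADP with 10 mM MgCl₂. Then add 100 μM ATP, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. Start with a time course at 16 °C. The assay is working if most of the kinase stays bound with ATP alone but leaves when regulators are included.

The preloading effect holds for this overexpressed, tagged human complex on beads at 16 °C. It isn't established at 30–37 °C, on membranes, or for endogenous complexes or other kinases. The usual assay without preloading is still right for asking whether regulators destabilize the complex by themselves. At 30 °C, the pair releases about half of the bound kinase in 20 minutes without added ATP.

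To check your own complex, split one bead preparation into a mock preload, an ADP preload and a sample that receives ADP together with ATP. Match the final ADP and ATP concentrations in the last two. Measure ATP-driven release with and without regulators at 2.5 and 15 minutes.

If neither ADP treatment slows release, the first thing to try, though its benefit isn't established, is to lengthen loading until ATP-only release stops falling, avoid later nucleotide-free washes and titrate the ADP:ATP ratio. If that fails, look for other causes, including lost partners. If simultaneous ADP works as well as preloading, suspect ordinary competition with ATP. If only preloading suppresses release and the regulators restore it, adopt preloading as your standard assay.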